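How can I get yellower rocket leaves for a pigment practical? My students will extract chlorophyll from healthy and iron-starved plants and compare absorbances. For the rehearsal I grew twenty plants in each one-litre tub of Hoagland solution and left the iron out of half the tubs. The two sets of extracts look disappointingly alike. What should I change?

**Best answer:** Try far fewer plants per tub. In rocket's relative Arabidopsis, yellowing seems to come partly from manganese and zinc entering through transporters switched on by iron starvation. Crowding shrinks each plant's share (concentration × volume ÷ plant number), so leaves stay greener. Your plants have just 50 ml apiece.

Rocket may behave differently, so rehearse with 50, 100 and 400 ml per plant, keeping both metals at full strength. Include iron-fed tubs at each spacing, and use whichever spacing gives the widest chlorophyll difference in young leaves.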